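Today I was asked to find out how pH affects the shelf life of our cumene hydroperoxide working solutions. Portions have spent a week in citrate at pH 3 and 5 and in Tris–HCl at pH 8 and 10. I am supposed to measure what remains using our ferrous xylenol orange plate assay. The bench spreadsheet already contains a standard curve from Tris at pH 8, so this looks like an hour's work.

I cannot use that slope for all four solutions. Buffer and pH change the FOX color yield even with abundant acid in the reagent. If the pH 10 solution responds about twice as strongly, it could have lost half its peroxide and still look intact.

I will dilute fresh standards into each of the four buffers just before reading, matching batch and strength, and include their blanks. After fitting four linear ranges, I will divide each blank-subtracted reading by its corresponding slope. Those concentrations will tell me which solution keeps best.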